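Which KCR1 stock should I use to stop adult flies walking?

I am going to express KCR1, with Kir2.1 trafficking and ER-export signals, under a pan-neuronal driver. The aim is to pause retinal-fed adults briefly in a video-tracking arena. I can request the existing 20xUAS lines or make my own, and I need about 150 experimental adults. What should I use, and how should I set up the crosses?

Most people would request the 20xUAS lines and compare walking with the light on and off. Those are the right lines, but that comparison alone cannot tell you whether the flies walked normally to begin with.

The validated 20xUAS KCR1 lines silence under several drivers, sometimes incompletely. Unlit memory is intact, and no deficit in dark walking has been reported. You may see 5xUAS recommended for Aion, which at 20xUAS with these signals impairs baseline nociceptive responses when expressed in larval A08n neurons. KCR1's performance at 5xUAS has not been established.

With your pan-neuronal driver, expect about a quarter of the animals to die during development, even in darkness. Plan on at least 150 ÷ 0.75 = 200 offspring of the right genotype.

Raise driver-only and effector-only controls on the same retinal food, and compare walking before activation. If your flies differ, shut out stray light and retest. Improve the shielding if that restores walking, and otherwise try lower expression and compare again. If they match, confirm that light inhibits walking and that walking resumes afterward, and keep the stock.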